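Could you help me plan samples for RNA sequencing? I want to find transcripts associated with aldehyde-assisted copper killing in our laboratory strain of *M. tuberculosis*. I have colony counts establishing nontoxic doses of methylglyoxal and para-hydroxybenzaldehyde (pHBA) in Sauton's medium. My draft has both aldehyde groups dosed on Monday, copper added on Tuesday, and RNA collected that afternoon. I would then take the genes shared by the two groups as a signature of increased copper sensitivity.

Move methylglyoxal to Tuesday, alongside the copper, and keep pHBA on Monday. Methylglyoxal increases copper killing when the two arrive together, but protects when given beforehand. pHBA sensitizes with a 24-hour lead and appears protective without it. Your draft could therefore compare protected cells with sensitized cells and label their overlap a signature of sensitivity. Their apparent shared target, the copper-binding protein MymT, does not make one timetable suitable for both.

Establish the survival effect before paying for libraries:

1. On Monday, wash and declump the cells, dilute them in Sauton's to an OD580 of 0.08, and dispense about 200 µL per well. Give the pHBA pretreatment wells 1.2 mM.
2. After 24 hours, add a CuSO4 series around 30 µM, with freshly diluted methylglyoxal at your nontoxic dose in its wells. Keep the series in every run, because copper's partially lethal dose drifts.
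3. Include the opposite timing for each aldehyde if you have not yet compared them in your strain.
4. Provide untreated, copper-only and aldehyde-only wells for each schedule, matched for time in minimal medium.
5. Incubate for 10 days at 37°C, then plate from undiluted to about 10⁻⁶.
6. At each dose and schedule, compute I = log10(combination / aldehyde only) − log10(copper only / untreated). Values below zero show sensitization, and values above zero show protection. Enter undetectable counts as bounds.

Sequence conditions in which I is negative across independent experiments, the aldehyde alone is harmless, and copper alone leaves countable colonies. Collect RNA from the matched controls too, since aldehyde exposure times will now differ, and label every sample with its schedule.

Do not budget for a protected comparison group until your own counts confirm one. Neither the size of the protection nor the lead time that methylglyoxal needs is known, and induction of defenses remains an unproven explanation.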